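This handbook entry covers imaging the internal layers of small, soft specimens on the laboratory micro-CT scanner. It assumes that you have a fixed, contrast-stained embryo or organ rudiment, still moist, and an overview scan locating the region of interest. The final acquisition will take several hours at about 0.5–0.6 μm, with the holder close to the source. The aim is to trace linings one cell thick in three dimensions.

1. Embed the specimen in just-melted cocoa butter in a plastic straw about 4 mm wide. Once set, the butter supports it and prevents drying.

2. **Wrap a few snug layers of reflective Mylar around the straw at specimen height.** This is the key step, because radiant heat during scanning can blur and deform single-cell layers. Settling time cannot remove heat that keeps arriving, and drift correction cannot reverse deformation. The film reflects heat while absorbing few X-rays.

3. Fasten the film outside the field of view and check a full rotation, since clearance is tight.

4. After equilibration, compare same-angle projections several minutes apart to detect movement. If it persists, add layers or increase the source distance.

5. Scan, then try intensity thresholding first. Although crystalline, cocoa butter gives a smooth background at this resolution.

6. Confirm the layers by histology. Expect underestimated volumes, because preparation can shrink tissue.

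Evidence for wrapping is limited and qualitative. To check it here, scan a spare wrapped and then unwrapped, in that order because damage may persist.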